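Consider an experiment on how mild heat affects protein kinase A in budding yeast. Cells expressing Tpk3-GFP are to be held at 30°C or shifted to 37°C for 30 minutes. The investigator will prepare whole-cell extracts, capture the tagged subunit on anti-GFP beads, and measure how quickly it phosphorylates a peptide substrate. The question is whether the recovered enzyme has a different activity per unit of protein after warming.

The preparation must suit the quantity being measured. When the question is whether Tpk3 enters foci at 37°C, unfixed lysates can mislead. The protein shows foci in fixed cells but no enrichment in native granule pellets, even though Pab1 is enriched. Such localisation studies need crosslinking before lysis, together with live imaging.

Here the measurement is the catalytic rate of the captured enzyme, and no conclusion depends on a granule pellet. Native material is the right choice. Formaldehyde can inactivate enzymes, so adding it would jeopardise the very property under study.

Harvest warmed and control cells in parallel, and lyse them cold with protease and phosphatase inhibitors. Capture Tpk3-GFP and wash the beads identically. Assay both samples at the same temperature, with the same substrate, ATP and cAMP conditions, over a period in which product accumulates linearly. Subtract the background from an untagged strain, and divide each rate by the amount of Tpk3-GFP recovered. Compare these normalised rates across independent cultures, keeping every sample unfixed.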